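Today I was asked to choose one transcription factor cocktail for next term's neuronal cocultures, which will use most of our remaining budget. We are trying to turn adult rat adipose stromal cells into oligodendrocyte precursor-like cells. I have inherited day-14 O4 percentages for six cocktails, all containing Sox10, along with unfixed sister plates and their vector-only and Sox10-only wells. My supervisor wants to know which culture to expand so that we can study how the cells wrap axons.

I should postpone the choice and rank the sister plates at about four and six weeks by myelin-associated glycoprotein (MAG) and shape. Sox10 alone makes these cells proliferate and express O4 while they remain flat and unconverted, so the O4 winner could waste our coculture budget. Day 14 is also too soon, since the first converted cells appear at three to four weeks.

I will keep the transgenes on in serum-free medium with EGF, bFGF and PDGF-AA, then fix and stain for MAG and nuclei. Vector-only wells will set the threshold. Across whole wells, I will count MAG-positive cells with a small soma and branched processes, calculate 100 × converted cells / intact nuclei, and compare each cocktail with Sox10 alone.

MAG sounds like a late marker, but here it appears early and the starting cells lack it. They already contain MBP, MOG, CNPase and O1, so those cannot substitute.

This guidance comes from one laboratory, so I will inspect our controls closely. Before expanding the winner, I will check myelin protein zero and periaxin, because Schwann cells also express MAG.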